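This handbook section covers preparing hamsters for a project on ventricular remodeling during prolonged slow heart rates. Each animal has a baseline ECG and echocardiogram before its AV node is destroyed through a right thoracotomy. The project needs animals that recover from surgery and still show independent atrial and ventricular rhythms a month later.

1. Round and polish the electrode. Needles energized inside myocardium tend to adhere, and pulling them free can cause lethal hemorrhage.
2. Check clearance in cadavers, starting near 0.8 mm diameter. In rats, 2 mm tips usually contact and fatally injure the aorta.
3. Set the tip lightly between fat pad and aorta, sparing the vessel, then coagulate. Surface heating can give durable block without piercing anything.
4. Pilot size and power, recording deaths and persistent block for every animal. This guidance comes from rats, where labs report mixed outcomes, and may not transfer.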